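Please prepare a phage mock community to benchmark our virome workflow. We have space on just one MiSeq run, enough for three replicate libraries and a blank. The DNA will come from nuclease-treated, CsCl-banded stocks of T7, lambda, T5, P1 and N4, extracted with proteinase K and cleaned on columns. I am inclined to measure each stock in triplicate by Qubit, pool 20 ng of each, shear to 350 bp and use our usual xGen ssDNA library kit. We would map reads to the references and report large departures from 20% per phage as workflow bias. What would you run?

My 20% expectation holds only if equal masses compete equally for adapters and space on the flow cell. These genomes run from about 40 to 120 kb, so I will have roughly three times as many copies of T7 as of T5. Once sheared to 350 bp, though, equal masses give about equal numbers of fragments, which makes 20% the right target for read share.

Could one of the DNAs convert poorly? Heavily modified bases would worry me, but none of these five has T4-like DNA, and ordinary host methylation should not trouble the kit or the Qubit dye. T5 has natural nicks in one strand, which will become breaks when the kit denatures it. However, a handful of nicks is trivial beside the hundreds of breaks per genome that I introduce by shearing. The same goes for lambda's short cohesive ends. GC content spans only about 39 to 50%, and any amplification preference across that range is part of what I want to measure.

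The stocks could also contain DNA that is not phage. Nuclease treatment and banding should remove nearly all free host DNA. P1 packages some host chromosome, which would survive both steps, but I expect that to cost it a point or so of read share at most, far short of a large departure.

Nothing looks likely to run short, either. The 100 ng pool allows about 30 ng per library, comfortably within the kit's range even if I lose half in handling. The references total under 400 kb, so even a tenth of a normal MiSeq yield would make counting error negligible.

I will run it as planned, with triplicate Qubit readings, 20 ng of each phage, three libraries and the blank. I am fairly confident that a large, reproducible departure from 20% will reflect bias in the steps from shearing onward.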